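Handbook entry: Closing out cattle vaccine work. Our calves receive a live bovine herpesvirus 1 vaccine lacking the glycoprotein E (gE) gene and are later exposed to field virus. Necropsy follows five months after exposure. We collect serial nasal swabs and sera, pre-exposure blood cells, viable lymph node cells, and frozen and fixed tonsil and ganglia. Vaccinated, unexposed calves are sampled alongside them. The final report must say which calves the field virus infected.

Most people would run field-strain PCR and call the negative calves uninfected. However, virus can infect and then be suppressed or cleared, leaving those samples negative. Only field virus makes gE, so look also for that protein and for T cells that remember it.

1. Run vaccine-specific and field-specific PCR on swabs, tissue DNA and cell-associated RNA, reserving viable cells. Compare antiviral titres before and after exposure. A boost supports overt infection, although flat titres cannot exclude controlled infection.

2. Stimulate draining lymph node cells with gE peptides that the vaccine cannot encode, because shared peptides would detect vaccination. Start with 15-mers overlapping by 11, at 5 µg/ml for about 14 hours, with costimulation and a secretion inhibitor. Stain for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

3. For each cytokine combination, subtract the medium-only percentage from the stimulated percentage to remove background. Begin with a 0.01% cutoff. Raise it if events are few, or if vaccine-only calves or pre-exposure cells exceed it.

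4. Stain fixed tissue with a gE-specific antibody. Signal may be diffuse, so score it blind against uninfected, vaccine-only and field-virus-only tissue. Test T cells even when slides are negative, because memory can outlast antigen.

5. Report these groups separately, since merging the second and third inflates protection.
   - Confirmed field-virus shedding means overt infection.
   - Reproducible gE responses, staining or trace field nucleic acid without shedding mean probable controlled or cleared infection, especially when assays agree.
   - Valid negatives throughout, with no boost, mean no evidence of infection, which does not prove sterilising immunity.
   - Otherwise negative calves with missing or borderline results are indeterminate.

This approach rests on limited SIV evidence, and its sensitivity and specificity are unknown, so check it on your cattle controls. Traces do not demonstrate ongoing replication. The reasoning fails if the vaccine expresses the tested epitopes or has regained gE.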